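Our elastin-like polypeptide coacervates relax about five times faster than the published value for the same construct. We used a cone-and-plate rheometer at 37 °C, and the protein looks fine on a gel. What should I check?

First rule out a difference in definitions, because five is close to 2π. Taking one over the crossover in Hz gives a time 6.28 times longer than using rad/s, so check what both you and the paper did. Also confirm that they measured a modulus crossover, since fusion and FRAP times are different quantities. So is the slow time from a fit, because with two relaxation modes, one over the crossover lies between the two times and can be severalfold shorter than the slow one. If they fitted and you read the crossover, fit both your moduli together with their model and compare the slow times.

If the analysis matches, I'd check these in order:

1. Your coacervate may be more dilute than theirs. ELP dense phases generally lose water and relax more slowly further above the transition temperature, so match the salt type, salt concentration, pH and equilibration time. Compare your cloud point with theirs at the same protein concentration, which can also reveal differences that a gel misses, such as leftover purification salt.
2. You may have loaded some dilute phase, or partly redissolved the sample during transfer. Centrifuge at 37 °C until the layers are distinct, remove all the supernatant, and load with warm tools onto a preheated plate.
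3. The sample may be cooler than the setpoint, especially with only the bottom plate heated. Use a hood and solvent trap, check the temperature with a thermocouple, and allow 10 to 15 minutes to equilibrate.
4. The crossover may be distorted by the measurement. Run an amplitude sweep to confirm you're in the linear range, and check the raw phase angle, because instrument inertia can create a false crossover at high frequency.

The quickest way to separate these is to compare your full curves with theirs. Overlapping curves point to the analysis. Matching moduli with a sideways shift suggest units or temperature, while a lower crossover modulus suggests a wetter sample or an underfilled gap. A 30 minute time sweep will show whether it is still equilibrating.

If the gap remains, measure the dense phase concentration, confirm the intact mass by mass spectrometry, and ask the authors about tags and sample history. A creep recovery test will give you an independent estimate of the relaxation time.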